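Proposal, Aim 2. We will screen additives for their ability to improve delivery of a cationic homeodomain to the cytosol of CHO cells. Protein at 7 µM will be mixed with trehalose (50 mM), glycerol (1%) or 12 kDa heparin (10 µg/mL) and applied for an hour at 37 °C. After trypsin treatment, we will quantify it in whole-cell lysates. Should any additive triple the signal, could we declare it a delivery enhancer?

Review. One of these additives is a long chain that binds several cargo molecules at once, and it is supplied in short measure. Such a binder can collect its partners into particles, which cells may handle quite differently from single molecules.

Your heparin is 0.83 µM, giving about eight proteins for each chain, and a chain holds roughly three. Under these conditions homeodomain uptake can rise severalfold, probably because large complexes are endocytosed. Trypsin will not remove that increase, and a lysate includes everything in endosomes. You could therefore select a winner that puts no extra protein in the cytosol.

A tripled signal would show only that the cells took in more protein. Heparin can either boost or block entry, and since low doses inhibit at least one other cationic peptide, the ratio cannot tell you which to expect. Please test a series from about 3 to 100 µg/mL, expecting inhibition at the top. Examine protein alone and the low and high mixtures by dynamic light scattering. Repeat any enhancing dose at 4 °C against protein alone at 4 °C, and try a 20-residue heparin fragment at 37 °C. If the gain accompanies particles, reverses in the cold and vanishes with the fragment, report aggregate endocytosis, and claim delivery only after a cytosol-specific assay.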